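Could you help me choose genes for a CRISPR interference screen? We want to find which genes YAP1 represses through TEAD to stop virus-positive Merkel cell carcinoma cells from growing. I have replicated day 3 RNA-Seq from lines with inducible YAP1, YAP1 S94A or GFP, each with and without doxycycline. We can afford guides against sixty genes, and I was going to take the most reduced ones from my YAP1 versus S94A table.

Rebuild the ranking before ordering guides. S94A has effects of its own: in these cancers it can increase T antigen transcripts, which wild-type decreases. A gene could top your table simply because the mutant raises it, wasting a screening slot.

1. Estimate each line's log2 change upon induction. Subtract the GFP change from the wild-type change to get W, and from the S94A change to get M. Your present table approximates W − M.
2. Test both in either direction. Select wild-type hits with, for example, W ≤ −1 and adjusted P ≤ 0.05.
3. Remove hits that S94A also lowers, since these may reflect overexpression stress or TEAD-independent activity.
4. Keep hits that S94A leaves alone or raises. Deleting everything significant in both lists could discard real targets.
5. Check that CCN1 responds only to wild-type, then rank the remaining hits by W and take up to sixty.

These are candidates for TEAD-dependent repression, which may be indirect. Keep M beside each one, because the mutant's behavior cannot be predicted gene by gene.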